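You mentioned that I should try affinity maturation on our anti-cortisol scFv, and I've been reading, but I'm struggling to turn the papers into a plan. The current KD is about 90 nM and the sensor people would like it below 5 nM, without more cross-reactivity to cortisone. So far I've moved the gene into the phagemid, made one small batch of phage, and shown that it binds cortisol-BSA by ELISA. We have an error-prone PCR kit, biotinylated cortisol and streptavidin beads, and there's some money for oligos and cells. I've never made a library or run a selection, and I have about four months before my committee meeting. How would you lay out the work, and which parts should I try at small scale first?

I'd make one error-prone library and select in solution with cortisone competition. Reaching 5 nM may require combining mutations.

1. Weeks 1–3: Pilot ligation, electroporation and recovery of parent spiked 1:1,000 into irrelevant phage. Confirm that it binds biotinylated cortisol and that free cortisol competes.
2. Weeks 4–6: Build 10^7 to 10^8 TG1 transformants averaging two to three amino acid changes. Sequence 20.
3. Weeks 7–9: Select at roughly 50, 10 and 1 nM biotinylated cortisol, with 100-fold excess cortisone. Predeplete on beads and elute with free cortisol to disfavor linker binders.
4. Weeks 10–12: Screen 96 clones against parent by competition ELISA with both free steroids.
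5. Weeks 13–16: Combine winning mutations and measure KD using monomeric scFv.

If gains stall, randomize recurrently mutated CDR positions with NNK oligos.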